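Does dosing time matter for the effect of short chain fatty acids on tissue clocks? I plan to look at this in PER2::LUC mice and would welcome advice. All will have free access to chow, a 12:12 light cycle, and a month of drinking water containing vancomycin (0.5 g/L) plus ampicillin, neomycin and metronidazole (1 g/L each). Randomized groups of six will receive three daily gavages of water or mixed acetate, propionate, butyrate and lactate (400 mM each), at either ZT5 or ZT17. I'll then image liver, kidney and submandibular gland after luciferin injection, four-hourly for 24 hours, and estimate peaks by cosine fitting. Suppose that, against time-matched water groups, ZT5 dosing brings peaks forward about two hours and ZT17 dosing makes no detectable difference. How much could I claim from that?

Each treated group has a water group gavaged at the same hour, which matters because handling can itself shift peripheral clocks in a time-dependent way. Four-hourly imaging can also resolve a two-hour advance, since the cosine fit uses the whole curve, provided the mice agree reasonably well.

One might wonder whether a month of antibiotics has already moved the clocks. It may have somewhat, but every group gets the same treatment, so a common offset drops out when you subtract the control peak. To make ZT5 and ZT17 mean something quite different internally, the offset would have to be several hours, which is unlikely in mice entrained to a light cycle and feeding freely. Even then, the two dosing times would remain twelve hours apart. The antibiotics therefore don't explain your contrast.

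For the analysis, test the interaction between treatment and dosing time in each tissue, with the mouse as the unit, and report both shifts with confidence intervals. That compares the two effects directly and shows how large a ZT17 response six mice per group could have missed.

If the interaction holds, you can claim that dosing time matters. In antibiotic-treated mice, three daily doses of this fatty acid and lactate mixture advance PER2::LUC rhythms in liver, kidney and submandibular gland by about two hours when given at ZT5, with no detectable shift when given at ZT17.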